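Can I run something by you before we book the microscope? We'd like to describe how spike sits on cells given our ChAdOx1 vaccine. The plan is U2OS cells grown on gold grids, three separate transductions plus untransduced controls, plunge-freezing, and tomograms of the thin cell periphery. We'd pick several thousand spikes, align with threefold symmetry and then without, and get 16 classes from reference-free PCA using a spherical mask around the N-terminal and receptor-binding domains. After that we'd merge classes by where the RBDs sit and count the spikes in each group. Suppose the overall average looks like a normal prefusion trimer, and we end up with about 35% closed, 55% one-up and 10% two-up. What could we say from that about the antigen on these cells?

Let's first see whether we run out of particles or classes. Taking roughly 4,000 spikes, we have about 250 per class and 400 two-up in total. Raising an RBD moves it roughly 2–3 nm, which averages of that size can reasonably reveal. Threefold alignment could leave the raised domain in any of three positions, but closed, one-up and two-up then make only seven arrangements. Sixteen classes can accommodate those, and merging reunites the rotated copies.

Could PCA sort by missing wedge instead? We can check whether classes track viewing direction, but distinct raised density with a matching vacancy below is hard to explain that way. Misassignment could shift the small two-up fraction, whereas erasing the open majority needs a net error of 15 percentage points.

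We also count only what we pick. Spikes that have shed S1 and become thin postfusion rods could be missed, which limits the denominator without undermining the classes.

With comparable particles absent from untransduced cells, we can say that the vaccine produces surface prefusion trimers, and that about two-thirds of those sampled at the U2OS periphery have at least one RBD raised, usually just one. That is about a quarter of their RBDs positioned for ACE2 binding.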